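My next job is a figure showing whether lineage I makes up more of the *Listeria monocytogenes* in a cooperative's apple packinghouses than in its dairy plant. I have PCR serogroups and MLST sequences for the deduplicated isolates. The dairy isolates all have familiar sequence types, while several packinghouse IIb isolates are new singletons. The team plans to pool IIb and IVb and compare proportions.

Pooling could inflate lineage I on the apple side alone, creating a false difference. Lineage III is sometimes abundant in packinghouses, and it can type as IIb by carrying ORF2819. Before counting, I need a neighbor-joining tree of the singletons' concatenated, aligned MLST sequences alongside references spanning all four lineages. I'll count each isolate where it clearly clusters and hold ambiguous ones for genome sequencing. Too little is known about how often this happens to apply a correction factor, so the figure waits until each singleton is placed.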